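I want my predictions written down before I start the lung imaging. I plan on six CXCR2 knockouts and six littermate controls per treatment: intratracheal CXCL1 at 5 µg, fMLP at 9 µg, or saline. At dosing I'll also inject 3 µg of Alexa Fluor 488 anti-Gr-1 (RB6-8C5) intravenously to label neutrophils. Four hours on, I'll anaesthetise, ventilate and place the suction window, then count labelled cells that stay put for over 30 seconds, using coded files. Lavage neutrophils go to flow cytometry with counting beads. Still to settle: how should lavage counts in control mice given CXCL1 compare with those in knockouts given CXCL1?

CXCL1 draws neutrophils into the airspaces through CXCR2, whereas fMLP uses formyl peptide receptors. RB6-8C5 coats circulating neutrophils and can deplete them, but depletion usually uses roughly 100 µg or more. My 3 µg is a tracer dose, present for only four hours and identical in both genotypes, so any modest loss should not erase or create a large difference.

Prediction: after CXCL1, controls will have far more lavage neutrophils than knockouts, probably severalfold or more. Controls should rise well above their saline baseline, while knockouts should stay near theirs. Knockouts should still recruit to fMLP, though perhaps less strongly than controls, since secondary chemokines also act through CXCR2.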